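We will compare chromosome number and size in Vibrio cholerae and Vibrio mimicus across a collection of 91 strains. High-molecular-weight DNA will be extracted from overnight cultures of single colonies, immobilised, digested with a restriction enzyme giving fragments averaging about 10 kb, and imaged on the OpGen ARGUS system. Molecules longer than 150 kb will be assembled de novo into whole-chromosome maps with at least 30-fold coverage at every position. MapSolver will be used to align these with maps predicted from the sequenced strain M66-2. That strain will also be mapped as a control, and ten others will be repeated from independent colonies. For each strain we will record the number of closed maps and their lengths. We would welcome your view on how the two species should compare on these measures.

We can begin with scale. These close relatives normally carry about 4 Mb on two circular chromosomes, giving roughly 300 and 110 restriction fragments. Each accepted molecule spans about fifteen fragments or more, and thirtyfold coverage needs only around 800 molecules.

Could chimeras fuse the maps? A missed cut merges neighbouring fragments on one molecule, so it cannot join separate chromosomes. Overlapping molecules can mimic a junction, but those accidents fall at scattered positions. A false single circle needs two consistent junctions, each outcompeting about thirty correct molecules, which is very unlikely.

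Could replication skew the sizes? Overnight cultures have little origin excess, and even a twofold excess would change coverage without changing map length. Sizing error and lost small fragments might contribute a few percent, which M66-2 will calibrate, against a nearly threefold difference between chromosomes.

We should therefore find two closed maps in nearly every strain of both species, one of roughly 2.8–3.2 Mb and another of roughly 1.0–1.4 Mb. The ranges should overlap, with the smaller chromosome proportionally more variable and perhaps somewhat larger in V. mimicus. Natural fusions occur rarely in V. cholerae, so a reproducible 4 Mb circle with well-covered junctions would probably be real and merit confirmation by pulsed-field electrophoresis.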